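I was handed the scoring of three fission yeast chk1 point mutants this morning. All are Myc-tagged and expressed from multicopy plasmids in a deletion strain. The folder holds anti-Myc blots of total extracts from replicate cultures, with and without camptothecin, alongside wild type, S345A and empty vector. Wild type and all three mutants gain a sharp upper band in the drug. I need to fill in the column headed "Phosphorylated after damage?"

My first thought is whether any entry will rest on a band I cannot see. That is where this assay goes wrong. Only a small share of plasmid-expressed Chk1 shifts, and a mutant can fall below detection while wild type still looks fine. For such a mutant I would immunoprecipitate from 10 mg of protein and blot for phospho-S345 and the tag before writing "no."

Here all three mutants gain an upper band. Limited sensitivity can hide a response, but it gives me no reason to doubt one that is plainly there. I can score these blots in the ordinary way.

1. I will match the lanes to the sample sheet, so that each treated culture is compared with its own untreated partner.
2. I will check that the empty-vector lanes are blank at the position of Chk1, which tells me that the bands belong to the tagged protein.
3. I will confirm that S345A lacks the induced band and that each mutant's shift resembles that of wild type.
4. I will inspect the untreated lanes at the same exposure, since the column asks about a response to damage.
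5. I will make sure the replicates agree, and then enter "yes" for each mutant, giving "camptothecin-induced mobility shift" as the evidence and attaching the images.
6. I will compare the calls with any survival or checkpoint-delay records we have, keeping function in its own column.

I should also note that these calls apply to multicopy expression. A mutant that works from a plasmid can fail once integrated, so I will make no claim about single-copy behavior. Nor does a shift tell me every residue that is modified.

Neither limit affects the question I was given. With no apparent negatives to resolve, I do not need to grow more cells, and I can finish the column today.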